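Excision repair sequencing is meant to show where cells cut out damaged DNA. Some polymerases, however, amplify fragments lacking their end adapter, probably by priming on similar bases inside them. The resulting short reads look like real cuts. A preparation step can thus manufacture a species plausible enough to be given a biological explanation.

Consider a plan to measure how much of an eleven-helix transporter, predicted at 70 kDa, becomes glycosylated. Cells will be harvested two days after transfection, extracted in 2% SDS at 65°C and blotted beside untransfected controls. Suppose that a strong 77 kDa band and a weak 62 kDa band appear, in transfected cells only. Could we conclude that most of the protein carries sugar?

Here too, a forceful treatment is trusted to do one job, although susceptible molecules may respond in other ways. Hot SDS corresponds to the polymerase, and the upper band to the false cut. The mechanism differs: multipass proteins can aggregate irreversibly while unfolding. They also bind SDS atypically, so a glycosylated monomer can run below prediction. The supposed glycosylated fraction could therefore be a measure of handling damage.

The conclusion is not justified. Direct SDS extraction and heating, even at 65°C, can put most of the protein in a sharp aggregate band only about 25% above the monomer. False reads can be filtered by sequence, but bands need a second preparation. Extract membranes overnight at 4°C in 1% dodecyl maltoside, clarify, and leave overnight in reducing SDS sample buffer at room temperature. Run this beside the heated extract. If the 77 kDa band gives way to the lower one, it is probably aggregate. Only then test the gentle extract for glycans.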